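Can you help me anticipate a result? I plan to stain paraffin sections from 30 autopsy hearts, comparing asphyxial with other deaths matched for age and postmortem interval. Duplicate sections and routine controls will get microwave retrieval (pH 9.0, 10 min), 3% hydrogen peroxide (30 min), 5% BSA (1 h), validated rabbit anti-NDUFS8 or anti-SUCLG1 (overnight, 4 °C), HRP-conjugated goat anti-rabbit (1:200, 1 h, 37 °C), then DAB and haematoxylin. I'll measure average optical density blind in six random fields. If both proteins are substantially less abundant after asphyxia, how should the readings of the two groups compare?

In this method, the primary antibody binds its target, the secondary brings HRP to that site, and HRP deposits brown DAB. With development time and imaging held constant, more antigen gives more deposit and a higher optical density, although the relationship is not strictly proportional. NDUFS8 is a complex I subunit and SUCLG1 is a subunit of succinyl-CoA ligase, so both should give strong, granular cytoplasmic staining in mitochondria-rich cardiomyocytes.

Heart also contains myoglobin and trapped red cells with peroxidase-like activity, and a secondary antibody can stick nonspecifically, so it is reasonable to ask whether some brown signal could be miscounted. To erase or reverse a substantial difference, that background would have to overwhelm the specific staining or be much stronger in the asphyxial hearts. Those hearts may be more congested, but 30 minutes in 3% hydrogen peroxide is a thorough quench, including for red cells. The BSA block limits nonspecific adsorption, and an anti-rabbit secondary should bind little in human tissue. Your routine controls would reveal either source as staining in sections without primary antibody. Any faint remainder should add similarly to both groups and leave their order unchanged.

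Matching for age and postmortem interval makes baseline abundance and degradation comparable, while duplicate sections and blinded random fields reduce sampling noise and selection bias. Averaging those fields gives you one value per heart for each protein.

The asphyxial hearts should show weaker cytoplasmic staining and lower average optical density for both NDUFS8 and SUCLG1 than the matched hearts. Individual values may overlap, and the percentage fall in optical density need not equal the percentage loss of protein, but a substantial loss should appear as a clear downward shift in the asphyxia group.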